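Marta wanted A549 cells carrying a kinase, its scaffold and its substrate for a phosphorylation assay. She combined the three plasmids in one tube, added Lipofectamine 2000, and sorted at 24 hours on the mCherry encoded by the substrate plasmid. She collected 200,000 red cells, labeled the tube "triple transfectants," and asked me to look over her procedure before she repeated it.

Give the kinase and scaffold plasmids their own distinguishable reporters, and collect only live singlets positive for all three. Compensate with single-plasmid transfections, and set each threshold using a transfection lacking only that plasmid. Marta's red gate cannot identify triple expressers, because cells can take up thousands of copies without expressing every plasmid. Only about half of expressing cells may show all three, and more DNA is unlikely to help. That proportion comes from limited evidence, so she should measure her own in a three-color pilot before booking the next sort.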